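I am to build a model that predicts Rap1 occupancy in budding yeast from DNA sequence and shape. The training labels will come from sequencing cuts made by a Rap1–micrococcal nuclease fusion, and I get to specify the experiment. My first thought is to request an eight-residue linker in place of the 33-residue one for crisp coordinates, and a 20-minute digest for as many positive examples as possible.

Both choices threaten my labels. Shorter linkers don't give crisper cuts, and bench experience is that some give none. Rap1 needs the long one. A lengthy digest also adds poor-motif peaks that may not be binding sites, and their DNA shape resembles that of random sites put through the same motif search and alignment. My model could end up learning my processing.

I'll request the 33-residue fusion, a 30-second digest and a free nuclear nuclease control. Early peaks will be my positives, and late, poor-motif ones stay out unless independently validated.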